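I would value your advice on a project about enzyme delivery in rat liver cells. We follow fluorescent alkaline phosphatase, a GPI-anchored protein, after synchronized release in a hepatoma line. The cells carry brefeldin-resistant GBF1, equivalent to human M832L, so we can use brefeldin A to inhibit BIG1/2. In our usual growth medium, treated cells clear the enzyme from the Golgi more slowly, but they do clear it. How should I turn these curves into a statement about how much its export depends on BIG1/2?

Hold off on that statement, because the remaining clearance may be abnormal traffic. When BIG1/2 are inhibited, microtubule-dependent tubules can remove apparently unsorted cargo, making a severe defect look mild. The essential addition is a comparison without microtubules.

1. Prepare control and brefeldin groups, each with and without nocodazole. Give 10 µM nocodazole four hours before release and maintain it. Verify that stacks scatter and that controls still export.

2. Add 10 µM brefeldin A at release or five minutes later, with cycloheximide in all groups. Confirm that your resistant GBF1 prevents Golgi collapse.

3. In an extra nocodazole dish, wash out brefeldin A after 60 minutes. Resumed export shows that any block is reversible.

4. Image for two hours and mask every stack with a Golgi marker. Measure arrival too, since slow filling can imitate slow emptying.

5. Fit F(t) = A·exp(−t/τ) + C from the peak, using the post-washout peak where appropriate. If the signal never falls, report the fraction retained.

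6. Calculate τ(brefeldin)/τ(control) for each microtubule condition across independent experiments. A larger ratio in nocodazole, or a complete block there, suggests that a bypass softened your original result.

7. With microtubules intact, look for excess tubules and co-release the cation-dependent mannose 6-phosphate receptor. Finding both cargoes in the same tubules suggests failed sorting. Mixing has been examined in few cells, so score plenty of your own.

8. Locate retained enzyme with Rab11 staining and high-resolution imaging, because attached recycling endosomes can fall inside a Golgi mask.

9. Corroborate with BIG1/2 knockdown, expecting a delay rather than a block.

The evidence comes mainly from HeLa cells, so your liver line may differ. Nocodazole is also nonphysiological. If export stops in it, conclude that microtubule-independent export requires BIG1/2, without assigning them a percentage of normal traffic.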